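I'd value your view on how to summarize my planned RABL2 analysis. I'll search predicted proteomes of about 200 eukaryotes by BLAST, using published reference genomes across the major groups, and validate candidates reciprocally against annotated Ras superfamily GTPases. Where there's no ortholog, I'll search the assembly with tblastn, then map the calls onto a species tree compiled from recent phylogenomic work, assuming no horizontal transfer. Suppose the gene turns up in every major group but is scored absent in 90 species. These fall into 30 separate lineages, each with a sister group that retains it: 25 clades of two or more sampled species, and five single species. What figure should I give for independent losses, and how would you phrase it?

The unit to count is the lineage, because related species can inherit one loss. With RABL2 in every major group and no horizontal transfer, it was probably ancestral, and 30 absent lineages with retaining sisters imply 30 events.

Genomes scored absent might, however, be less complete than those scored present, an error that would not cancel because gaps create only absences. The tblastn search addresses missed annotation, but not missing sequence. Still, a false clade-wide absence requires the same gene to be missed in at least two assemblies. At a rough 5% miss rate per genome, that is about 0.25% for a pair if errors are independent. Shared sequencing difficulties or rapid divergence could raise this, but are unlikely to explain many of 25 clades when searches recover the gene across eukaryotes. The five single species are more vulnerable, yet discarding all five only lowers the count to 25.

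The figure to give is therefore 30 inferred losses, phrased as follows: "RABL2 was probably present in the last eukaryotic common ancestor. Assuming the adopted species tree and no horizontal transfer, parsimony indicates 30 independent losses among the sampled lineages, 25 supported by absence from multiple related species and five resting on single genomes."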